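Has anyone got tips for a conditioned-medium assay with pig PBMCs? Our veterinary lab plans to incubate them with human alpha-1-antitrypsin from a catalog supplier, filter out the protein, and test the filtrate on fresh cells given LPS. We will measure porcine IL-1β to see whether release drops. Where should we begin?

Begin with the product, because matching milligrams isn't enough. In human PBMCs, native Zemaira yields filtrate that lowers IL-1β, whereas Prolastin, recombinant, affinity-purified and oxidized Zemaira preparations don't detectably do so. Treat that as something to check in pigs. Free Cys232 likely explains it, but another oxidation-sensitive feature could, so being thiol-rich doesn't qualify a substitute. Use native Zemaira at 4 mg/ml for 30 minutes without serum, followed by 3 kDa filtration, with PBS and no-cell controls. Adopt your catalog protein only if it works when piloted alongside.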